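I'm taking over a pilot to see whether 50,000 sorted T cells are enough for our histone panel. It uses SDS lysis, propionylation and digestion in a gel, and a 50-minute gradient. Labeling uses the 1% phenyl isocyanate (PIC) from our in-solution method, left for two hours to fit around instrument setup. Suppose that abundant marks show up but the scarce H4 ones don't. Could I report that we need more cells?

To blame the input, I'd have to know that the chemistry was using it fully. Yet the reagent strength was chosen for samples prepared another way. If a preparation introduces something that competes for reagent, the reaction can stop short, and waiting cannot replace reagent that has been spent.

That might be what gels do to PIC, but it's an untested explanation. Whatever the mechanism, unlabeled H4 peptides would contribute nothing to my labeled peaks. I could overestimate the cells required and commit us to needlessly long sorts.

So I couldn't report that yet. The 1% stock under-labels gel-extracted peptides in the usual hour, and I have no grounds to assume that a second hour cures it. I'll run the pilot with fresh 5% (v/v) PIC in acetonitrile, adding 3 µl per 10 µl of buffered peptides in the hood and incubating for 90 minutes at 37 °C. I'll ask for more cells if the marks are still missing once a search with PIC variable shows little unlabeled signal.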